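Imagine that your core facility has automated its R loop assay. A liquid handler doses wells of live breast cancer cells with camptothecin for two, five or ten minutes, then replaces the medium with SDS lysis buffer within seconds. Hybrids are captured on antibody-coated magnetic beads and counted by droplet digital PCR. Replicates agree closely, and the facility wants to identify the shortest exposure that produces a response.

I would ask them to program a pause. Topoisomerase I cuts one DNA strand and normally closes it again, but camptothecin stalls the closing step. Hit the stalled enzyme with SDS and the cut stays open. We think neighboring R loops then come apart during purification, so a transient response can disappear altogether.

The robot reproduces that loss faithfully, and digital PCR counts only what remains. Untreated wells have few stalled enzymes, so dividing by them leaves the error in place.

Here is the new program. End each exposure with aspiration and a PBS rinse. Dispense warm medium without drug, hold at 37°C for a quarter of an hour, and then replace it with SDS and proteinase K. Give every well, including vehicle, the same pause.

That duration has not been widely tested, so run both programs side by side at highly expressed genes and look for stronger induction with the new one. Label each point with exposure plus recovery. If you need the exact minute of onset, crosslink directly and immunoprecipitate catalytically inactive RNase H1, because hybrid levels can drift while you wait.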